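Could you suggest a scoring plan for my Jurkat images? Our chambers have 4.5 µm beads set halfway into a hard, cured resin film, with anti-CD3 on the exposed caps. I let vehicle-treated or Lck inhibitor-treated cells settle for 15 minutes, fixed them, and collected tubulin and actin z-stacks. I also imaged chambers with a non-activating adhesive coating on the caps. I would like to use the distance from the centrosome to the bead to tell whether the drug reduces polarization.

Your distance measurement will work. It misleads when Jurkat cells swallow loose beads, which can then lie near the centrosome without a surface synapse. Yours are anchored in resin and cannot be taken inside.

In random fields, score every cell contacting one cap, aiming for at least 70 per condition. Measure in three dimensions from the centrosome to the cap's surface. Choose your cutoff from the non-activating chambers, then compare the polarized fractions for drug and vehicle across independent experiments. Report distance relative to cell height too, since the inhibitor may change spreading.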